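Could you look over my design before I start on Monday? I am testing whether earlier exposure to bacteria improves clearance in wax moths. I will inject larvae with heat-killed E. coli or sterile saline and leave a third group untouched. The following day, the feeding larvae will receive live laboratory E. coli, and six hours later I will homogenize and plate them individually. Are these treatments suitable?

Yes, go ahead with the heat-killed cells. They can fail when protection has to carry from larva to adult, apparently because the stimulus must last through metamorphosis. Your animals are challenged one day later and are still larvae, so that concern does not apply.

Plate some of the heated suspension to confirm that nothing grows, assign larvae of similar weight at random, and verify the challenge dose by plating. Repeat with independent batches, and compare log counts against the saline group, using the untouched group to gauge the effect of wounding.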